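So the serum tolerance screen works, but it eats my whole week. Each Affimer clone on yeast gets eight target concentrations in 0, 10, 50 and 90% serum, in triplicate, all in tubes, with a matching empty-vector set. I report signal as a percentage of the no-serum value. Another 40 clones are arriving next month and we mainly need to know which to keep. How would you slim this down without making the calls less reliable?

I'd switch to a two-stage screen in 96-well V-bottom plates. Test every clone at two target concentrations in 0 and 90% serum (or whichever level matches your application), with single wells repeated on a second day from a fresh induction. Independent repeats tell you more than technical triplicates.

Choose one concentration around or below the typical Kd and another about tenfold higher. The low one matters most, because saturation can hide lost affinity. Add a no-target well in serum for each clone, and run empty vector once per condition per plate, alongside known tolerant and sensitive clones. All 40 then fit on three plates per run.

Make the tolerant control an unrelated binder of the same target that doesn't bind albumin. With biotinylated target and streptavidin-PE, high albumin can raise binders' signals while empty vector stays flat, so 100% retention could hide partial competition. This may not happen in whole serum, so let that reference set the baseline.

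Co-stain for display and use the background-subtracted median of displaying cells. Keep your percentage readout, read against the reference's, but check absolute signal too, since weak binders give noisy ratios. Use one serum lot throughout.

Before switching, reanalyse your existing data using only those conditions and single replicates, and check that you'd keep the same clones. Set your cutoffs from that, perhaps keeping above 70% retention, dropping below 40% and retesting anything intermediate or inconsistent. Revisit those cutoffs if the reference rises in serum. If affinities vary too widely for two concentrations, add a third. Save full titrations for the best five or so.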